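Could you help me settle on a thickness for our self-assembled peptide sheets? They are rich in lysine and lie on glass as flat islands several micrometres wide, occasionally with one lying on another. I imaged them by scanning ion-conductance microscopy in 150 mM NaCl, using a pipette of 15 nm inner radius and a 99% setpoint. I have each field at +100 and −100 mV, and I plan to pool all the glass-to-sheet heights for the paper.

Please don't pool them. Your sheets are probably positive and the glass negative, so the pipette stops at different distances from each. That standoff peaks near zero charge and falls for either sign. Reversing the bias only roughly mirrors the curve, so the mean can still be wrong by nanometres.

1. Start with the overlaps. Level the images and measure from the top of one sheet to the top of the sheet resting on it. If those faces carry the same charge, their standoffs cancel and the step is a thickness.
2. Align the scans and subtract them. The overlap step should vanish.
3. Use the glass-to-sheet heights for charge. With Δh = h(−100) − h(+100) in nm, the sheet's charge density minus that of the glass is about 5.8 Δh mC/m² at your settings.
4. For the sheet touching the glass, use atomic force microscopy (AFM) at about 100 pN.

Report both raw heights too. This approach rests on a few lipid systems, so confirm one peptide overlap by AFM.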